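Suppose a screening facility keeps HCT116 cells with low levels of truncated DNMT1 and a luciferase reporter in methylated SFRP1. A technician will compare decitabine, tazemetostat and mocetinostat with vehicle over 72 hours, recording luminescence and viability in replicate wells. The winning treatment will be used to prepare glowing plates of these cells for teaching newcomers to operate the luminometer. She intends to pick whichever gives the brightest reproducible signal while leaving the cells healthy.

Luciferase light measures expression, and in this line expression can rise whether or not the promoter loses methylation.

**Question 1. When would that fact lead someone to a wrong conclusion?**

It would mislead anyone who counted each bright well as evidence of a demethylating agent. EZH2, EED and class I HDAC inhibitors can each activate this reporter through histone marks with its methylation unchanged, so that count would be too high.

**Question 2. Does the technician's choice depend on how the reporter is activated?**

It does not. Her plates are for instrument training, so she needs dependable light from these particular cells. She is measuring that very property and drawing no conclusion about DNA. A well lit by tazemetostat teaches a newcomer to use the luminometer just as well as one lit by decitabine.

**Question 3. How should she choose?**

She should proceed as planned, comparing mean signal over vehicle, agreement between replicates and viability. The brightest consistent treatment that the cells tolerate is the one to use for the training plates.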